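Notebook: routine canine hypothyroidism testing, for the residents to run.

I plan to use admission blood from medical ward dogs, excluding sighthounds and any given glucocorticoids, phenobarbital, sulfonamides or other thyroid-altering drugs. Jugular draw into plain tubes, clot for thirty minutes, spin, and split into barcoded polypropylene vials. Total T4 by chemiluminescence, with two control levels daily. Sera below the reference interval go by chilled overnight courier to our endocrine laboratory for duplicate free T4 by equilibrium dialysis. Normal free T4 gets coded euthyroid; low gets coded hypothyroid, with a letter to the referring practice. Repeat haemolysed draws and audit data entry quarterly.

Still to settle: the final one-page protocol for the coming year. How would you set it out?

The sample handling gives me little concern. Thyroxine is stable enough in separated serum for chilled overnight shipping, and equilibrium dialysis largely avoids interference from binding proteins and autoantibodies. Your exclusions cover the main breed and drug effects. Autoantibodies could occasionally raise total T4 and hide a case at screening, but too rarely to justify dialysing every sample.

The harder question is what a low result means in a dog ill enough to be admitted. Non-thyroidal illness commonly lowers total T4. Free T4 holds up better, but it also falls in severe illness as pituitary drive and thyroid output decline, though studies differ widely on how often it falls in sick dogs with low total T4. Both tests can therefore be low for the same reason in a dog with a healthy thyroid. Daily controls, duplicates and audits would all pass, because the concentration really is low.

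As a rough illustration, if one percent of admissions are hypothyroid and illness lowers both results in five percent of the rest, about five in six letters would be wrong. Those dogs might receive lifelong levothyroxine, with their natural recovery mistaken for a response. Adding TSH at admission would not settle matters, since it is normal in some hypothyroid dogs and can rise during recovery from illness.

I am confident that overdiagnosis is a substantial risk, though its size depends on your caseload. I would set out the page as eligibility, collection, assays, interpretation and reporting, keeping your methods with one change: defer diagnosis until the dog has recovered. Code low admission free T4 as "unconfirmed, possible illness effect", and have the letter request total T4, free T4 and TSH roughly four to six weeks after recovery. Reserve "hypothyroid" for persistently low free T4 with compatible signs, ideally supported by raised TSH. Suspected myxoedema coma would still need immediate senior attention.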